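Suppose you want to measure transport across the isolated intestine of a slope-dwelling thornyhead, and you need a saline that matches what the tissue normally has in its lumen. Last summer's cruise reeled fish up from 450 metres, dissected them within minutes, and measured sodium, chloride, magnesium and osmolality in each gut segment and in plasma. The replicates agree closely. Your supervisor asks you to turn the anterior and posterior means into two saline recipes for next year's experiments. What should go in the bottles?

Base the recipes on fish that have recovered at bottom temperature, and keep the cruise values as a capture-affected comparison.

Dragging a fish upward probably forces seawater into its intestine, even in a few minutes and even without a swim bladder. Seawater has more NaCl and less magnesium than gut fluid, so anterior sodium, chloride and osmolality rise while magnesium falls. Your anterior saline could end up with several times the resting sodium, and every transport rate would inherit that error.

So, on the next trip, sample one group on deck and put most fish straight into aerated seawater at bottom temperature, provided the species survives ascent. Hold them quietly for about nine days to seven weeks. Nobody knows the minimum, so stagger the sampling and look for a plateau. Leave them unfed and unhandled for at least the last four days. Take blood, euthanise, collect each segment separately and remove the solids. Process both groups identically, and record gut contents, since feeding differs too. Then test group, segment and their interaction, accounting for repeated samples within each fish.

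Before weighing any salts, compare each fish's gut fluid with its plasma. At rest, the osmolalities should nearly match. An anterior excess around 100 mOsm/kg, with high sodium and low magnesium, suggests intrusion. You can estimate the seawater fraction from sodium as (deck − recovered)/(seawater − recovered). And those tight replicates? Fish caught alike can all be disturbed alike.

Remember that your tanks are at surface pressure, so a real depth effect remains possible. To probe capture stress, chase some recovered fish through progressively warmer water for as long as the ascent took. That leaves out the dragging, and its effect on gut fluid is unknown, so sample gut as well as plasma if you can spare the animals. Write your recipes from the undisturbed fish at the plateau.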